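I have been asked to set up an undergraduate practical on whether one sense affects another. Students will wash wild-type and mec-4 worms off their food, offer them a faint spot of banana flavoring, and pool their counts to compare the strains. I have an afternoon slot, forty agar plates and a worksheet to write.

My worksheet has to allow for the wash, which leaves mec-4 huddled together for about a quarter of an hour. With flavoring already evaporating, students could mistake a late departure for poor smell, even if they disregarded worms at the center.

I will have everyone plate their worms, wait 15 minutes, and check that they have separated. Flavoring and solvent then go on opposite sides, and I will add azide to both 5 minutes afterward. Two and a quarter hours later, students will count only animals immobilized at the spots and compute (flavoring − solvent) / (flavoring + solvent).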